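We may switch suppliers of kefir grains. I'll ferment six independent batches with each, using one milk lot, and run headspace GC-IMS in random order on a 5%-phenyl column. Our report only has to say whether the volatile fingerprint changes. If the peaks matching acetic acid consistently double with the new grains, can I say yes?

**Best answer:** Peaks labelled by position can belong to other compounds with the same coordinates. In kefir, ethyl acetate and diacetyl can masquerade as acetic acid, which may be undetectable at 700 mg/L. Not every lab sees this, so a claim about the acid would need checking with all three standards and a low-yeast sample at least as rich in acid.

But a wrong name only damages a conclusion that uses the name. Whichever volatile doubles, the fingerprint has changed. Run your usual comparison across batches, and if the difference holds, report yes.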